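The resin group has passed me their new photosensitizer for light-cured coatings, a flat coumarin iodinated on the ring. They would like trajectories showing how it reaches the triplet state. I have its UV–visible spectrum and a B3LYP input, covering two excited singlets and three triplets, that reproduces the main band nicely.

That match tells me little about crossing, because low ππ* states barely couple to one another. Their strong spin–orbit partners should be high iodine lone-pair nπ* states, whose charge-transfer character can make B3LYP place them over 1 eV too low, exaggerating mixing. I'll extend an ADC(2) calculation until these and the C–I σ* states appear, match them by orbitals, and drop any functional that badly underestimates them. Hybrids with about half exact exchange are promising. The trajectories must carry those partners too. I'm extrapolating from BODIPYs, so I'll check the coumarin's own couplings.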